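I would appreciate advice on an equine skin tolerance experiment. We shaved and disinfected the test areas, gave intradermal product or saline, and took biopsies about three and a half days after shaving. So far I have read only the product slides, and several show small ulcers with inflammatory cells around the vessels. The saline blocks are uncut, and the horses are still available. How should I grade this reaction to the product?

Cut the saline blocks before calling this a product reaction, and expect that they may be ulcerated too. Shaving with antiseptic scrubbing can leave equine skin with microscopic ulcers and perivascular inflammation that outlast several days of rest, even when the surface appears sound.

First, mix and code all slides. Have a colleague assign separate grades to the epidermis, papillary dermis and reticular dermis.

Next, repeat your exact preparation on a fresh area, inject no product or saline, and biopsy at the same interval with the same local anaesthetic. Take untouched skin too. Little is known about how often these ulcers occur, so you need your own reference.

Then decode and compare within each horse. If uninjected, saline and product sites are similarly ulcerated, preparation is the likely cause. If product sites are consistently worse, attribute only that excess to the product.

Should they match, report that ulceration did not exceed background and that epidermal tolerance could not be established. Where the epidermis was already lost, further injury may be impossible to see.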